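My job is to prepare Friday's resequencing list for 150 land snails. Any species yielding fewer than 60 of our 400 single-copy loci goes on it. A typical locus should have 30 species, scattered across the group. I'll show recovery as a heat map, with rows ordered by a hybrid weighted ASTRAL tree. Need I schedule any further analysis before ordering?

Those inputs are 80% empty, and a normally superior method can lose its edge on such thin material. Hybrid weighted ASTRAL leads at 20–60% random absence, yet can trail ASTRAL-III at 80%, and nobody knows why. If I were reporting relationships, I'd run Asteroid and unweighted ASTER beside ASTRAL-III, or support-weighted ASTRID for clade-restricted loci.

But a misplaced branch only hurts if the decision uses it. Mine uses counts, and a snail with 45 loci has 45 whichever row it occupies. The tree may well be worse, and the list will be identical. I'll run hybrid weighted ASTRAL once for the layout and order on Friday.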